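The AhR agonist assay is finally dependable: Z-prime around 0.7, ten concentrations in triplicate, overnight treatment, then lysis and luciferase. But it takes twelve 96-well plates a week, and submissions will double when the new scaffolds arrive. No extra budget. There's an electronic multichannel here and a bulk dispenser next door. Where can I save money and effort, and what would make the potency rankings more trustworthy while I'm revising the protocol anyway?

I'd move to 384-well plates and drop to duplicates, run on separate days. Twice your current workload then fits on about four plates a week, and independent runs tell you more about potency than neighboring triplicates do.

Start with 5,000 to 10,000 cells in 30 µL in white plates, seeded with the bulk dispenser. Add 10 µL of 4x compound with the multichannel, keeping DMSO constant at 0.1 to 0.2%. Fill the perimeter with medium only, allowing an extra plate or two. Next day, remove medium to leave 15 µL and add 15 µL of a one-step glow reagent. Use the multichannel here if dispenser priming wastes too much.

Keep all ten concentrations for the unfamiliar scaffolds. Put a reference agonist curve on every plate, rank by mean pEC50 at a fixed incubation time, and report maximum response separately. Treat differences under about threefold as ties until your repeat data justify better. Check the leaders for toxicity and luciferase interference, and retest them with full curves at four to six hours, since induced CYP1A1 can clear some agonists overnight, while a slow-acting scaffold may keep gaining apparent potency. If the gaps between compounds change, report each with its time.

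Before switching, run a plate of high and low controls, then about ten known compounds twice, looking for Z-prime above 0.5 and similar rankings. If 384 proves troublesome, stay in 96 wells with eight concentrations, once on each of two days, which handles double the submissions on about thirteen plates.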